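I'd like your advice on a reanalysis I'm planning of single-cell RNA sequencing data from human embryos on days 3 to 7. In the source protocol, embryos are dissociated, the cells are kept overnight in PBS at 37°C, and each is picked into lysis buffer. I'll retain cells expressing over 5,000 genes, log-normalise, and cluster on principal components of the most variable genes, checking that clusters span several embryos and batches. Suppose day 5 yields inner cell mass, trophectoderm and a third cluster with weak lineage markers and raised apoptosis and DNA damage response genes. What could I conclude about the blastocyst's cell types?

Sequencing records the state of each cell at lysis, which here follows dissociation and a night in PBS at 37°C. Brief dissociation and prompt picking might produce only a modest stress signature. Overnight incubation is far harsher, because the cells spend many hours without energy substrates, amino acids, survival factors or neighbours, at a temperature that allows transcription, RNA decay and apoptosis to continue. Lineage transcripts can decline and damage responses develop within a few hours. The handling is therefore ample to produce a sizeable cluster with exactly the features described, and differences in vulnerability would let other cells keep recognisable identities.

The planned checks cannot separate this from biology. The 5,000-gene threshold removes badly degraded cells, but RNA-rich embryonic cells in early apoptosis can pass it. Every embryo and batch received the same treatment, so an artefact should span them all. Even restriction to day 5 would not settle the matter, since sensitivity to isolation and readiness to undergo apoptosis change with stage.

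Intact blastocysts do contain some dying cells, including aneuploid ones, so part of the cluster could predate dissociation. These data cannot show how large that part is, and even naturally dying cells could represent a state of the existing lineages rather than a separate type.

The supportable conclusion is that day 5 embryos contain inner cell mass and trophectoderm, although their expression profiles and proportions may be distorted. The third cluster most likely reflects damage from the overnight incubation and should be reported as stressed or dying cells, without claiming a new cell type. Establishing that it exists in the embryo would require finding it in datasets from cells lysed within minutes of dissociation, and ideally detecting its markers alongside lineage markers in promptly fixed, intact blastocysts.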